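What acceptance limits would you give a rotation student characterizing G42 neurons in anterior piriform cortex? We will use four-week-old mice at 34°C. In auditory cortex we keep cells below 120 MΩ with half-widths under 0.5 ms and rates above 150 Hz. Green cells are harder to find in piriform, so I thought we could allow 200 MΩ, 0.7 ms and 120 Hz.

Those limits would discard most of the healthy cells you want to describe. The difficulty finding them is a clue, because a transgene can switch populations where its labeling thins out. Piriform G42 neurons are strongly adapting and typically sit around 450 MΩ, 1.0 ms and 70 Hz. Departures of 160 MΩ, 0.2 ms or 40 Hz are ordinary. Treat this as a rough guide, since the supporting data are few and restricted to young animals.

Have your student judge quality by seal, access resistance and stability, and use increments of about 10 pA. Each day, include a fluorescent neocortical cell from the same slice. If it spikes fast, slow piriform firing is unlikely to be an artifact.

For identity, add local PV-Cre recordings and parvalbumin staining, noting cell density and depth. Z-score resistance, time constant, rheobase, width, peak rate, adaptation, sag and interspike interval variability, then build a Ward dendrogram. A distinct G42 branch means that the cells deserve their own description and cannot represent piriform PV cells generally.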